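Assumptions built into a fit leave their errors in its results.

When arteries are probed with a tiny force sensor, a model that presumes a sugary coating everywhere interprets bare patches as thin coats on stiff cells. The averages then understate coat length and overstate stiffness.

When plants are extracted with pressurised carbon dioxide, a model that presumes one attainable yield interprets a lower plateau as slower extraction. It promises too much from longer runs. Both models distort what remains adjustable.

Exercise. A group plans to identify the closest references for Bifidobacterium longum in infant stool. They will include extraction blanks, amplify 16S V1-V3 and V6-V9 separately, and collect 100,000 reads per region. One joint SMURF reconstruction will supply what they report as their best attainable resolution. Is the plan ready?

Solution. An untested uniformity is again imposed, so departures from it will be misread. Equal contribution across regions corresponds to the universal coat or common yield, and reference frequencies are what remains adjustable. PCR surpluses can recruit references that amplify in only one region, while sequencing errors recruit close relatives. The group may understate its attainable resolution.

The plan needs two more analyses, because fitting counts jointly improves the average yet leaves many species more ambiguous than their better single region. Reconstruct the community from each region alone too, using the same settings. In every run, retain all B. longum groups, divide their frequencies evenly among members, and normalise within the species to give p. Report each ambiguity, exp(−Σ p ln p), choose the least ambiguous list provisionally, and check its candidates against the reads from both regions.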